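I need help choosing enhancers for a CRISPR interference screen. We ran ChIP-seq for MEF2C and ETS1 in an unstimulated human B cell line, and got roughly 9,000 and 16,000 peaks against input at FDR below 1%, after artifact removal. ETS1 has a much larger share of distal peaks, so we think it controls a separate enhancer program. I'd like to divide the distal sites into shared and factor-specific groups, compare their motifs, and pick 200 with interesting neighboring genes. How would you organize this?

First restrict both lists to open chromatin, because all three goals depend on the distal peaks being real. For factors like these, a quarter or more of significant peaks can be inaccessible. Those are mostly distal and largely fail validation, so they could both mimic an ETS1-specific program and waste your guides.

1. Obtain DNase-sensitive regions for your line or a close relative, such as primary B cells in a comparable state. ATAC-seq is a plausible alternative. Avoid a map from conditions that remodel chromatin.

2. Represent every peak by its most enriched 250 bp or so. Retain it only if this window directly overlaps an accessible region. Treat both factors identically, and file the rejected peaks separately.

3. Draw 1,000 size-matched random region sets from input read positions. Your actual overlap should be far above theirs.

4. Tabulate each factor's losses for promoter peaks, centered within about 500 bp of a transcription start site, and for distal peaks. Losing most of a list may point to a weak antibody or an unsuitable map.

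5. Randomly select 10 to 15 regions each from retained peaks, rejected peaks and accessible regions lacking peaks. Assay them by qPCR in two independent ChIPs. Divide each input-normalized level by the mean of two negative control regions, and score twofold or more as bound. Only the retained group should commonly pass. Using the same antibody cannot rule out cross-reactivity.

6. Check that rejected peaks have clearly fewer motifs, active histone marks and partner factor overlaps. If they look like the retained ones or often validate, revisit the map or the filter.

7. Search for motifs in retained promoter and distal sites separately, since a factor can favor different variants at each.

Then define your shared and specific groups, see whether the ETS1 distal excess survives, and choose your 200 from retained sites. You will sacrifice some true binding. The supporting evidence is also narrow, and the benefit may be smaller for deeply sequenced, reproducible peaks, so finish step 5 before ordering guides.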